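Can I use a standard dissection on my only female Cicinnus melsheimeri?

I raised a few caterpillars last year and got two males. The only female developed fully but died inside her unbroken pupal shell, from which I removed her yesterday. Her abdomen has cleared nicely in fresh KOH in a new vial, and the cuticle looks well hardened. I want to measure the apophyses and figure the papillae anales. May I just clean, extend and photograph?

Yes, that order is fine. It becomes risky when a mimallonid female could have mated, because pouches near her papillae anales may then contain loose setae apparently left by a male. Extension can dump most of them, which is the reason for photographing such specimens retracted and saving what falls out. Yours never left her pupa, so no male could have deposited anything.

Rinse off the KOH, move the abdomen to dilute ethanol, and brush away the scales and remaining tissue. Work the segments outward with gentle strokes while they are soft. Leave any thin sacs on the apophyses attached, as they are part of the animal. Stain lightly, then take dorsal and ventral focus stacks with the preparation fully submerged and a scale in view.

For the measurements, lay each apophysis flat in the focal plane and use the same landmarks on both sides. Keep the finished preparation in a labeled microvial of glycerol, and mention in the caption that the adult was extracted from the pupa.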